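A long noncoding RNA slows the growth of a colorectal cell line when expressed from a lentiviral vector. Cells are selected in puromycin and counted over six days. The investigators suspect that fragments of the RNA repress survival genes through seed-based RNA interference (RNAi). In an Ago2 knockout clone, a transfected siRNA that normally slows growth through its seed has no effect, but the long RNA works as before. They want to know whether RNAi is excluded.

It is not yet excluded. Ago2 loss can abolish a transfected siRNA's seed effect while vector-expressed shRNAs remain active in the same cells. Seed repression requires no slicing, so other Argonautes can perform it. Sustained expression may favor their loading, although this is unproven. Results differ among laboratories, so test your own clone. The first two steps matter most.

1. Express at least two known seed-acting shRNAs and a scrambled control in parental and knockout cells. Match the long RNA's vector, selection and six-day schedule. Verify expression, and compare each construct with its negative control within each genotype.

2. Read the shRNAs first. If they lose activity while the long RNA retains it, you have evidence against RNAi. If they stay active, or were omitted, report only that Ago2 is not required in these cells and that RNAi remains possible.

3. If the controls persist, also delete Ago1 and Ago3 and repeat them. Measure Ago4, which can rise and may sustain repression.

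4. Repeat in another cell line, because dependence on Ago2 varies.

5. Capture all four Argonautes with the TNRC6-derived T6B peptide and sequence the bound small RNAs, including an empty-vector sample. Divide transcript-derived reads of 18–25 nucleotides by total reads. Extract their seeds, positions 2–7, and test abundant species as siRNAs. If seed-toxicity scores are available, compare enriched with depleted endogenous RNAs, treating any shift as correlative.

Drosha and Dicer knockouts offer no shortcut. Fragments can load without either enzyme, and seed effects can strengthen, probably because fewer miRNAs compete for Argonautes.

Matching delivery matters less for effects that require Ago2 slicing. Finally, persistent growth inhibition in a knockout is no evidence for RNAi, since another mechanism could produce it.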